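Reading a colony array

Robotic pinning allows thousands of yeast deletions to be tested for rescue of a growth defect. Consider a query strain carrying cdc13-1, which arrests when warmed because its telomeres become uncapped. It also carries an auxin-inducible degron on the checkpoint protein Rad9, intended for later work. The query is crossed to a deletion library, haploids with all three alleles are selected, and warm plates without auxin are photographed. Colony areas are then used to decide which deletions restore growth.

Before accepting a hit, rebuild cdc13-1 with and without the deletion, each with tagged and untagged Rad9, and compare growth. Measure uninduced Rad9 in both backgrounds using an antibody against Rad9 itself. Many tags are harmless, but a degron can cut abundance roughly tenfold without auxin or its receptor, TIR1. Healthy cells may barely notice, whereas an arrest that depends on Rad9 may collapse. Sharing the tag across the array therefore cancels nothing. Credit the deletion if it rescues untagged cells, and report a joint effect if both changes are needed.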